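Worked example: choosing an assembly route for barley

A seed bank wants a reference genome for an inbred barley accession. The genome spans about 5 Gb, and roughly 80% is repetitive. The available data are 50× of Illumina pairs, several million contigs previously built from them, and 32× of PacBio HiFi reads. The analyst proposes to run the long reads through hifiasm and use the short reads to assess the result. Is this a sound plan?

The plan is sound. The choice of route turns on whether the long reads can establish their own overlaps.

When long reads are noisy and cover a repetitive genome only about ten times, a hybrid assembler such as DBG2OLC relies on short-read contigs as anchors. Collapsed repeats and spurious fragments can then mislead it, so the contigs should first be screened by length and single-copy depth.

Here the long reads are HiFi at 32×. They are accurate and plentiful enough to be overlapped directly. The Illumina contigs never enter the assembly, and screening them would change nothing.

The analyst should therefore run hifiasm as proposed, using `-l0` to disable duplicate purging for this homozygous material. She should compare total length with the expected genome size, record N50 and assess BUSCO recovery. Mapping the Illumina pairs provides an independent check, in which proper pairing should be high and depth should show one main peak. Some long tandem arrays may remain unresolved even with these data.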